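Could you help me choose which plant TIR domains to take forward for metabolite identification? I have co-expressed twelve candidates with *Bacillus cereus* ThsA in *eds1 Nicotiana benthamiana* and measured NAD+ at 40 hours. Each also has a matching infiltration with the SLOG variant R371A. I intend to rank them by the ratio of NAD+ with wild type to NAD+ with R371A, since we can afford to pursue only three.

Your readings combine consumption by the TIR, by resting ThsA and by stimulated ThsA. The ratio isolates signalling only if R371A behaves like resting wild type. Yet the SLOG domain seems to inhibit the NADase too, and R371A can deplete NAD+ unprompted. A small, noisy denominator could make real producers look inactive and scramble your shortlist.

1. Compare R371A and wild type without any TIR, at similar protein levels, beside N112A, empty vector and active SARM1. Extra depletion disqualifies R371A. Other pocket substitutions would need the same test.
2. Make a catalytic-glutamate mutant of each candidate.
3. Start at OD600 0.4 per strain, keeping the total at 0.8 with empty vector. Dilute each TIR until it neither depletes nor kills alone, below 0.01 if necessary.
4. At 40 hours, divide NAD+ for wild-type ThsA plus active TIR by NAD+ for wild-type ThsA plus the matching dead TIR.
5. Pursue candidates with reproducibly low ratios whose effect disappears with ThsA N112A. Since doses differ, treat their order as approximate.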